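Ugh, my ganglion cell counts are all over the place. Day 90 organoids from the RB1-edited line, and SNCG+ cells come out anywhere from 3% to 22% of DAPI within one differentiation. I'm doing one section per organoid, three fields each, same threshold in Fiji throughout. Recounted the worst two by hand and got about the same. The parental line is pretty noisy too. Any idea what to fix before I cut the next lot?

Fix the sampling first. Ganglion cells sit in patches along the inner side of an organoid, so three fields from one section can easily give 3% or 22%. Your hand counts largely clear Fiji, and the noisy parental line suggests it isn't mainly the edit.

1. Sample through each organoid. Cut 12 to 14 micron serial sections and take five or six at even intervals from a random start. Tile whole sections at 20x so that you aren't choosing fields. Dealing sections across a set of slides gives you matched series for other stains.

2. Count only retina. Outline it using DAPI plus VSX2 or CRX with the SNCG channel hidden, including the inner layer and applying fixed rules for excluding necrotic core, nonretinal tissue and grazing cuts.

3. Check which cells are SNCG+. After RB1 loss, proliferating cone precursors can express SNCG and inflate the count, so see whether your high fields have labeled cells in the outer layer. Put CRX on every counting section in both lines and count only SNCG+ cells whose own nucleus is CRX-negative, tallying double positives separately.

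4. Change the denominator. RB1 loss can expand other populations and lower the percentage without any ganglion cell loss. Report CRX-negative SNCG+ cells per millimeter of apical edge as well, or estimated totals per organoid where rosettes disrupt the layers.

5. Allow for real differences between organoids. Ganglion cells are often already dying by day 90, at different rates. Select organoids by consistent criteria early on, and aim for six to eight per line from each of three differentiations. Pool counts into one value per organoid and keep differentiation as the replicate, or as a random effect.

Before cutting the new lot, stain five spaced sections from whatever remains of your highest and lowest organoids for SNCG and CRX. If their averages converge, it was sampling, or cone precursors if they converge only after excluding CRX-positive cells. If they stay apart, the organoids really differ, and your effort is better spent on more organoids with about three sections each.

If it's still too noisy, add a day 60 to 70 time point, nearer the ganglion cell peak, with cleaved caspase-3 to check for uneven death. Clearing and imaging whole organoids is the fallback that removes section choice altogether.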